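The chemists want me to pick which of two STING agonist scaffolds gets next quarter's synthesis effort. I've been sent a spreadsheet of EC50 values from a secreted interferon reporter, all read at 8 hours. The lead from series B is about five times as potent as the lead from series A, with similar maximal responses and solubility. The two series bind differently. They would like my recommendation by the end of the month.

Choosing B assumes that its advantage lasts beyond 8 hours. With an accumulating reporter, an early reading rewards speed. If A starts slowly, its EC50 could go on dropping after B's has steadied, enough to erase a fivefold lead. This spreadsheet can't tell me.

I'll request matched, complete curves at 8 and 24 hours, diluted far enough for a 100-fold shift, with both plateaus visible early. For each lead I'll take S = EC50(8 h)/EC50(24 h). Their EC50 ratio, B over A, gets multiplied by S_A/S_B, so a factor above about five would reverse the ranking. I'll test its logarithm against zero over independent runs and add times if it differs.

I also want phospho-STING, corrected for loading, through the first several hours at each lead's 24-hour EC80. That compares onset at equal effect, although it won't explain a delay.

Similar shifts would justify one ratio for this window. Otherwise, I'll present each with its time and ask which exposure matters for our intended use. Evidence that whole series share such behavior is lacking, so I'll check several analogs before we abandon either.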